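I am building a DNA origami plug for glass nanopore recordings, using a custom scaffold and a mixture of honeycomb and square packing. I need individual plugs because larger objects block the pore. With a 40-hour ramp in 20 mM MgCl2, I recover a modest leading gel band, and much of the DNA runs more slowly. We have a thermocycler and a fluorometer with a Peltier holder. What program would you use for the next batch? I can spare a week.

Find the few degrees over which your plug folds, anneal only there, and then chill it promptly. Folding may take just 1–4 hours. A week-long ramp would probably give finished plugs more time to clump.

Put your normal mixture in the fluorometer with both monochromators at 350 nm, correcting any offset, so that you record scattered light. Denature at 67 °C and lower the temperature by one degree every half hour. The signal rises as scaffolds gain staples. Continue until the large rises have ended, since a mixed-lattice design may fold in the 50s and a borrowed high-temperature program could miss it.

For production, use 15 minutes at 67 °C, followed by the steps with large rises and a quick drop to 4 °C. Hold fast steps for 10–30 minutes and those still climbing for about an hour.

This advice rests on few designs, and scattering also detects clumps, so compare gels and image the extracted leading band. If plugs are incomplete, revisit the window and dwells. If multimers persist, trim warm time below the window.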